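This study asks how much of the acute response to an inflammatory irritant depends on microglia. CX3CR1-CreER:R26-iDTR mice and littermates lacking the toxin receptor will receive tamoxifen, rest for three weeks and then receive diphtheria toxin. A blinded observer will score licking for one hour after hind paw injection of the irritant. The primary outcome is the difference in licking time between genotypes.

The primary analysis will use sessions held three days after the final toxin dose, with the irritant injected that day. The rest period spares blood monocytes and skin macrophages, but dorsal root ganglion (DRG) macrophages are still killed. Because they also promote pain, a day-1 session would probably confound their loss with microglial loss. By day 3 their numbers should have recovered, while spinal microglia remain scarce.

This schedule assumes four intraperitoneal tamoxifen doses of 150 mg/kg and two toxin doses of 50 µg/kg, each series spaced at 48 hours. Evidence for the timing is limited, so a pilot will sample about six mice per point before toxin and on days 2, 3 and 4.

In both pilot and tested animals, we will count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. Attribution to microglia requires low spinal density with near-control DRG and skin densities. No behavioural pattern will substitute for this criterion. Conclusions will not be specific to the spinal cord, because brain microglia are also ablated.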